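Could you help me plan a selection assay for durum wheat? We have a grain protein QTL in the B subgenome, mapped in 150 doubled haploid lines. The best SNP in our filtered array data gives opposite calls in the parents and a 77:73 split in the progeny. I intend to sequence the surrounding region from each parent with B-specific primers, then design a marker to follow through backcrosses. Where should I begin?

Begin by confirming that the B segment exists in each parent. Retrieve the markers your filter excluded and view them in physical order. A cluster of no-calls in one parent and the same half of the progeny suggests a loss, even with your good SNP in the middle. Compare protein between lines that have and lack the cluster's signal.

Your 77:73 split offers no guarantee, because a probe deprived of its B target may report the A homoeologue instead. That explanation is an inference from limited work in rape, so test your parents directly. Amplify A and B with shared primers across distinguishing bases and read the Sanger traces. Paired peaks indicate both copies, whereas A peaks alone suggest B is absent. Your planned primers would merely fail in such a parent.

If B appears missing, obtain about tenfold long-read coverage. Expect almost no B depth, with doubled A depth for replacement or normal A depth for deletion. Confirm the borders by PCR and sequencing, base your assay on a junction, and validate it on known heterozygotes before backcross screening. If both copies are present, follow your original plan.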